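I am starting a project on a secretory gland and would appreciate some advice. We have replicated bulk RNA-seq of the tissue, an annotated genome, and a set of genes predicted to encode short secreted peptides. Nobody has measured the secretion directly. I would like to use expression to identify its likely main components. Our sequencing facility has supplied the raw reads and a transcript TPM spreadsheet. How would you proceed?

Find out where each candidate's reads lie before believing that spreadsheet. Some peptide genes have heavy coverage along a long 3′ UTR and little over the coding sequence, so their TPM greatly exaggerates the RNA available to make peptide.

Confirm that the libraries are not 3′-tag preparations, which cannot support this plan. Then align across splice junctions and review the candidates' coding boundaries. For every coding gene, total the bases aligned from start codon to stop codon and divide by that region's length. Treat overlapping mates as one observation, split ambiguous reads fractionally, and combine indistinguishable gene copies. Rescale these depths to sum to one million per sample, average the replicates, and rank.

Now open the leading genes, and any that moved sharply, in a genome browser. The mature peptide region should be covered. Keep the new rank wherever UTR reads drove the old one. Judge UTR excess against similar-length transcripts in that library, as no accepted threshold exists.

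Supporting evidence is limited, so treat the list as provisional until you can analyse the secretion by mass spectrometry.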